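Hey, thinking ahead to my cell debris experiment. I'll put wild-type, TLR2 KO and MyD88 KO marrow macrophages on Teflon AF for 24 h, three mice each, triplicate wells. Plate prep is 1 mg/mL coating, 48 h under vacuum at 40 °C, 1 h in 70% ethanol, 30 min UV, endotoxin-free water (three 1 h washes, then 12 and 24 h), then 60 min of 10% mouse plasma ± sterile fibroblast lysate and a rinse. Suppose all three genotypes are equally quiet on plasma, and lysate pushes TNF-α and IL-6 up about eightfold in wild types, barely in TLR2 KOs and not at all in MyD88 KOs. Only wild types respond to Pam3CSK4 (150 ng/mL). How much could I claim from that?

I first wonder about endotoxin, since ethanol and UV don't reliably destroy it and roughly 0.1 ng/mL can stimulate macrophages. But the wells get 39 hours of washing, and plasma-only wild types are as quiet as MyD88 knockouts. Endotoxin also signals through TLR4, which TLR2 knockouts retain. If it drove an eightfold rise, whether from the coating or the lysate, they should respond strongly too. It could explain at most their small residual response.

Could the rinse leave soluble lysate behind? Roughly 1% carryover at each of two aspirations leaves about a ten-thousandth, whereas an hour is ample to form a persistent layer of a few hundred nanograms of protein per square centimetre. Surface-retained material is the likelier stimulus.

Mycoplasma lipoproteins from the fibroblasts could mimic this pattern, but that requires an infected culture, which nothing here suggests and routine testing would exclude.

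With Pam3CSK4 confirming the expected signalling defects, I would claim that lysate-derived material adsorbed on Teflon AF in the presence of plasma induces TNF-α and IL-6 at 24 hours largely through TLR2, and requires MyD88. I wouldn't extend that to a particular ligand, direct receptor binding or the response to an implant in vivo.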